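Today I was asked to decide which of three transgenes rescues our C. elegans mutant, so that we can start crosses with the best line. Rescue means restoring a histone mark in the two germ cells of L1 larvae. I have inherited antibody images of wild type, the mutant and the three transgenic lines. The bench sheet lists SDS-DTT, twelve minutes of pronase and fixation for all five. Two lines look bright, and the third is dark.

Before I reject the third transgene, I need to know that antibody got inside those animals. Twelve minutes sounds controlled, but one strain can be ready at 7 while another needs 15–30, with no reported cuticle defect to warn me. An unopened larva would look unrescued. The same doubt applies to the mutant baseline.

I will inspect somatic nuclei in the old images, then prepare all five strains again from matched pellets. This time I will sample 1–2 µL per tube every few minutes and watch for the first rise in fragments and single cells, which resemble dust at 100×. Each tube gets L-15 with serum at that moment. Simply extending everyone's digestion could destroy the quick strains.

I will score germ nuclei relative to their nearest somatic neighbors in the same slice, assuming the somatic mark is unaffected. Since the timing guidance rests on one laboratory's experience, I will also plot replicate ratios against digestion time for one strain.

If line three remains whole and dark after 30 minutes, its rescue is undetermined, and I will request an independently made line.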